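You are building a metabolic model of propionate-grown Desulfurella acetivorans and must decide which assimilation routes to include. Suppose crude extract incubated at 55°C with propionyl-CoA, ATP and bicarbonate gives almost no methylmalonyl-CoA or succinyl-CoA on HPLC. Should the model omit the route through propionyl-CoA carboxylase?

Such extracts can show little thioester yet yield labeled free methylmalonate from [¹³C]bicarbonate.

**Why might that happen?** Evidence is thin. Activity may be weak, or hydrolysis may release acid, which CoA measurements miss.

**What should you check?** Incubate 0.1 mM methylmalonyl-CoA at 55°C with and without extract, omitting propionyl-CoA, and follow its recovery for ten minutes.

**What follows for the model?** If the spike becomes mainly succinyl-CoA or succinate, track those. Otherwise, if recovery or sensitivity is poor, try detecting labeled methylmalonate by GC-MS. Keep the route as a candidate meanwhile.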